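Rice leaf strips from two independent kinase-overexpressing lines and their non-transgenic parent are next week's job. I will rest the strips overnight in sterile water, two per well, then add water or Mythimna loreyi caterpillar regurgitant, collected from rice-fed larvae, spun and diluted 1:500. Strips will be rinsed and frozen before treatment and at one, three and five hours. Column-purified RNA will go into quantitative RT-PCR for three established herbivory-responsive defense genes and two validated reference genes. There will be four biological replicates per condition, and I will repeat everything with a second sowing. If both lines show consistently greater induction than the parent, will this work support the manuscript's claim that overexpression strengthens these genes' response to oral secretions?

Cutting leaves induces many of the same genes as herbivory, so a stronger wound response in the transgenic lines could be mistaken for a stronger response to regurgitant. The overnight rest allows much of that burst to subside, and water-treated strips undergo the same cutting, soaking and handling. Comparing treatments within each genotype at each time therefore separates the effect of regurgitant from residual wounding and daily rhythms.

Overexpression might also raise resting transcript levels, giving higher expression after treatment without greater responsiveness. The pretreatment and water samples reveal this. A line that starts three times higher and ends three times higher has the same fold induction as its parent, so it would not meet the stated condition of greater induction. Two validated reference genes make a normalization artifact unlikely.

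The regurgitant is a mixture that can contain rice fragments and microbial products as well as insect molecules, and spinning will not remove the soluble ones. These are normal parts of what a feeding caterpillar deposits, however, and the claim concerns oral secretions rather than a particular elicitor. The 1:500 dilution, rinsing and column purification leave little opportunity for carryover to affect the PCR. If the dilution were too weak, the result would be little induction, rather than a false enhancement relative to water.

A transgene insertion or a tissue culture mutation could alter defense responses independently of the kinase. Two independent lines are unlikely to share such an accident, so their agreement points to overexpression. Four biological replicates and a second sowing likewise make chance or one unusual batch a poor explanation, while three sampling times help distinguish a larger response from one that merely peaks earlier.

The work can go ahead as planned. Consistently greater induction in both lines across both sowings would give good grounds for confidence that overexpression strengthens these three genes' response to oral secretions.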